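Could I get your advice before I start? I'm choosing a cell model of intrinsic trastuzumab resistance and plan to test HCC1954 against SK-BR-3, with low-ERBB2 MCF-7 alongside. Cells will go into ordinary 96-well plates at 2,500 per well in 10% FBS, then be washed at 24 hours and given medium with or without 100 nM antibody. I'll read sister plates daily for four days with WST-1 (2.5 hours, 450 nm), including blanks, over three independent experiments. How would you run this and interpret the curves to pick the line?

My first thought is whether plastic could make a sensitive line look resistant. Matrix can change ERBB2 dependence, but SK-BR-3 responds in monolayers, and HCC1954 carries an activating PIK3CA mutation that supports signalling downstream of the antibody in either format. A reversal seems unlikely, so I wouldn't require a 3D assay for this choice.

I also wonder whether crowding or WST-1 saturation could hide inhibition. Starting at 2,500 cells makes that unlikely for most of the course, and daily readings would reveal a plateau. I'd check confluence and use the last day on which controls are still growing within the linear range.

I'd run it as planned, washing gently, filling edge wells with buffer and keeping the 2.5-hour development constant. After subtracting blanks, I'd compare treated with untreated growth within each line, using a reading at dosing to allow for different growth rates. At about 15 μg/mL, the antibody should be saturating. I expect SK-BR-3 to slow by days three to four, giving roughly 25–50% less signal, while the other two barely change. If so, I'd pick HCC1954 as the ERBB2-amplified model of intrinsic resistance to direct growth inhibition, since MCF-7 simply lacks ERBB2 dependence.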